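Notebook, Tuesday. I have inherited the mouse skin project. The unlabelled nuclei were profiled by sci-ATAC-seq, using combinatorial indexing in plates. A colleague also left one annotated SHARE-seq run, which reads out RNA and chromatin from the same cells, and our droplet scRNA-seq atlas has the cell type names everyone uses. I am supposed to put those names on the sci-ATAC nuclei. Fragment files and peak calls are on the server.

SHARE-seq can connect the atlas to these nuclei, so my real decision is how to represent chromatin. Peaks tempt me because they keep the distal enhancers, and with paired cells I don't need features that match the RNA. But indexed nuclei are sparsely sampled, just as droplet nuclei are. An enhancer I hardly ever detect tells me little about one cell, so pooling by gene may well cost less signal than it removes noise.

I'll start with gene activity, then: fragments in each gene body plus 2 kb upstream, defined and normalized alike on both platforms. SHARE-seq stays as the bridge in Seurat. I'll build its ATAC reduction from that matrix, project the sci-ATAC nuclei into it and transfer the atlas labels.

I can't assume the benefit carries over to skin, since support for it is limited. I'll hold out some SHARE-seq cells, harmonize their labels with the atlas, and compare mean per-type error for genes and peaks using only their chromatin. That won't reveal platform or batch effects, so the errors will probably be optimistic.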